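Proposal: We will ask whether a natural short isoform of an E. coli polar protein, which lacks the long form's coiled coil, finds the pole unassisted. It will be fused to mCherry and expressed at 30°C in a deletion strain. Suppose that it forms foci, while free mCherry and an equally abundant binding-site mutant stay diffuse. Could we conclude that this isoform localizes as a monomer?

Review: Inclusion bodies are the usual objection, but the diffuse mutant makes them unlikely. My concern is that one labelled construct speaks for the unlabelled protein. An attachment can remove contacts or supply them. In bacterial secretion assays, a reporter can prevent delivery when placed at one end of a protein, possibly by hiding a signal.

Your label could err the other way. Though nominally monomeric, mCherry appears to self-associate weakly, and could replace the missing coiled coil. Both controls would still be diffuse, and you would wrongly dismiss dimerization.

Please use superfolder GFP with lysine at position 206, beside two dimerizing versions, one with alanine at 206 and one with N149Y. Match linkers and protein levels, and include each free tag. Foci with the monomeric tag would show that no added dimerizer is needed. If only the dimerizing fusions localize, write "sufficient when dimerized".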